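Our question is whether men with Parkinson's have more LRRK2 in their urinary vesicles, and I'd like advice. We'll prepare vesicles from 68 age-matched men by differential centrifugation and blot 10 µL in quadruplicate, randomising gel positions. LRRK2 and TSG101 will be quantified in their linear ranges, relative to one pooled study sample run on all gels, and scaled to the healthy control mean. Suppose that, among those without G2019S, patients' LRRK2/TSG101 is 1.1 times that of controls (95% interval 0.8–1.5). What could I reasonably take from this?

Your pooled standard could have an unusual LRRK2/TSG101 ratio, so it is worth checking whether that carries into the comparison. It divides every subject's value by the same factor, which disappears when you scale to the control mean. To bias the result, it would have to behave differently on gels holding mostly patients. With the same material on every gel, randomised positions and linear signals, there is little room for that.

TSG101 cancels less perfectly. It largely corrects for urine concentration and vesicle recovery, but it would hide a rise in LRRK2 if patients' vesicles also carried proportionally more TSG101. Concealing a true 50% rise would take roughly 35% more TSG101, and nothing you describe suggests that. It is enough to state the result as LRRK2 relative to TSG101.

You could reasonably say that men with Parkinson's who lack G2019S show no clear increase in urinary vesicle LRRK2/TSG101. Your best estimate is 10% higher, and the data are compatible with anything from 20% lower to 50% higher. That argues against a large rise such as a doubling, while leaving a modest one open. It does not establish equivalence or address G2019S carriers, LRRK2 phosphorylation or kinase activity.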